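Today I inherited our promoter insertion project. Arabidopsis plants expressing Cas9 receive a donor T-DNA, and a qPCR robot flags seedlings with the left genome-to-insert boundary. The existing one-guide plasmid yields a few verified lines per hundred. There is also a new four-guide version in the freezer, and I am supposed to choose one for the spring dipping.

The robot's signal arises whenever one end recombines, whatever happens at the other. It could stay just as frequent while extra guides cost me most of my precise insertions, possibly without cutting any better. Extra cassettes seem useful where targeting is poor, and ours is already good.

I'll use the one-guide plasmid and count only correct full-length alleles amplified from outside both homology arms. Labs disagree and few loci have been examined, so I'll dip some pots with the four-guide version too and compare precise alleles per transformant.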